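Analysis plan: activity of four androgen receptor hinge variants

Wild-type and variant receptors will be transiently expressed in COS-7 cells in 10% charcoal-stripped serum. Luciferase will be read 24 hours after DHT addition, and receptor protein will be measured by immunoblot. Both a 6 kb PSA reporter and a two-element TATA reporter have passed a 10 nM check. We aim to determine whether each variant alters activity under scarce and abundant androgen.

**Reporter assignment.** The two-element reporter will be primary at 1 nM and below. We will not infer low-dose activity from affinity or the 10 nM checks, because dose dependence differs sharply by promoter. PSA may stay under twofold at 1 nM, where the simpler construct responds strongly, and would then conceal variant differences.

**Calibration.** Because findings elsewhere are mixed, we will verify this assignment with wild type in vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM DHT. For each reporter we will fit fold = 1 + (maximum − 1) × c^n/(EC50^n + c^n), with concentration c and unconstrained slope n. Flat PSA readings will be provisionally attributed to the promoter only if its 10 nM control and the parallel two-element wells respond.

**Comparison.** Signals will be normalized to receptor protein and expressed relative to vehicle-treated wild type. We will report 100 × (variant/wild type − 1) in vehicle and at each responsive dose. Important differences will be retested within the responsive range of PSA.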